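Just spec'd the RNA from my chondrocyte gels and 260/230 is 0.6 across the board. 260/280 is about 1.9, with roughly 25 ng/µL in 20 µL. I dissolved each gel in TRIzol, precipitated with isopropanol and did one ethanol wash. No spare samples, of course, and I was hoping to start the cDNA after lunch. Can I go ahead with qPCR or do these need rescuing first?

Go ahead with the cDNA. A 260/230 of 0.6 is common for dilute TRIzol preps and usually reflects a little guanidine thiocyanate, which absorbs strongly at levels well below those that inhibit the enzymes. Polysaccharide from the gel or chondrocyte matrix can also contribute and is more likely to inhibit. With only about 500 ng per sample, I'd test before risking a cleanup.

1. Look at your saved spectra. A peak at 260 nm is reassuring, while a shift toward 270 nm suggests phenol and an overestimated concentration. In that case, requantify by Qubit or RiboGreen if you can.

2. Use 4 µL of RNA (about 100 ng) per 20 µL RT reaction, and include a no-RT control. This dilutes the contaminants fivefold and leaves most of your RNA to store at -80 °C.

3. Dilute the cDNA 1:5 and use 2 µL per 10 to 20 µL qPCR.

4. Before the full plate, run a reference gene on 1:5, 1:25 and 1:125 dilutions from two or three samples, including your most matrix-rich condition. Each step should add about 2.3 cycles. A clearly smaller first gap means inhibition, so work at the higher dilution.

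5. To check the RT itself, set up an extra reaction today with 1 µL of RNA for those same samples. It should come up about two cycles later than the 4 µL reaction. If both checks pass, run everything.

If there is inhibition you can't dilute away, bring the remaining RNA to 100 µL and add 10 µL of 3 M sodium acetate (pH 5.2), 10 to 20 µg of glycogen and 300 µL of ethanol. Leave it at -20 °C for at least an hour, spin cold at full speed for 30 minutes, wash twice with 75% ethanol and resuspend in 12 µL. If these are agarose or alginate gels, use a low-elution-volume column instead, because polysaccharides coprecipitate.

Next time, a second ethanol wash should improve the ratio.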